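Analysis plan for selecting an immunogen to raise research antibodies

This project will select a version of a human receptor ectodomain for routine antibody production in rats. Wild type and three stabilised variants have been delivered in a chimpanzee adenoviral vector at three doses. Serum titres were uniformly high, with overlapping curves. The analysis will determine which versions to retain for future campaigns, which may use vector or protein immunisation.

No variant will be eliminated on the vector data alone. Potent adenoviral delivery can obscure an advantage across doses, possibly because dilution changes how many cells make antigen without limiting production in each. Evidence is sparse and may not extend to rats, so we will check using protein immunisation.

A pilot will begin with 5 µg of wild-type protein in squalene emulsion. We will adjust the dose until titres exceed background but remain clearly below vector-induced titres, then compare all four proteins at that dose.

Groups will provisionally contain ten rats. Final sizes will follow n ≈ 16(s/log10 F)², where s is the standard deviation of log10 titres and F is our target gain of twofold, with an increase for multiple comparisons.

All sera will be assayed against wild-type receptor. Geometric mean ratios and confidence intervals will be reported by platform. We will retain variants that win reproducibly as protein, are no worse in the vector, and bind conformation-specific antibodies. A tied variant will be dropped only if its protein interval also excludes a twofold gain.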